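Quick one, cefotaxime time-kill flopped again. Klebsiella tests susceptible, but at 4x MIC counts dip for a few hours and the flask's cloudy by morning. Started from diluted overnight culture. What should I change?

My first change would be the inoculum, because cefotaxime is very sensitive to cell density and a 1:100 overnight dilution gives over 10^7 CFU/mL. Grow to log phase, adjust to 0.5 McFarland, and dilute about 1:200 into warm cation-adjusted Mueller-Hinton with fresh drug. Plate at time zero to confirm roughly 5 x 10^5 CFU/mL.

If it still regrows, the drug is probably disappearing through hydrolysis or decay, or less likely you're selecting a resistant subpopulation. Run 4x, 16x and a 4x flask redosed at 6 to 8 hours, plus a growth control, counting at 0, 2, 4, 6 and 24 hours.

From any cloudy flask, check purity and repeat the MIC. A rise of fourfold or more suggests selection, while an unchanged MIC and rescue by redosing point to drug loss. Test the parent with and without clavulanate too, since a weak ESBL can test susceptible.

If regrowth persists with the right inoculum, report it alongside the early kill, as it's common with β-lactams.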